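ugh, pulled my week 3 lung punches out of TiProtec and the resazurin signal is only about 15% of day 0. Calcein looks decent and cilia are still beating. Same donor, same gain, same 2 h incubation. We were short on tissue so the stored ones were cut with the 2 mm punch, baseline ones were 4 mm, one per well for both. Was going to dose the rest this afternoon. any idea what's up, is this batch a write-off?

Probably not a write-off, because punch size explains most of that drop. A 2 mm punch has a quarter of the tissue of a 4 mm punch at the same thickness, so you'd expect about 25% of baseline even with perfect preservation. Your 15% works out to roughly 60% per unit area, assuming the same assay volume. With decent calcein and beating cilia, that sounds usable.

The remaining gap could be incomplete recovery from the cold, some real loss over three weeks, or the larger share of damaged edge on a small punch. Background also matters more with such a small signal.

Before dosing, I'd do this:

1. Subtract the tissue-free resazurin blank from both datasets and divide by area (3.14 versus 12.6 mm²). Treat the result as approximate, since signal doesn't scale perfectly with size.
2. If you assayed straight from the fridge, wash out the TiProtec, give a few punches 2 to 3 h in medium at 37 °C and repeat. A rise points to slow recovery. Start warming the ones you plan to dose now too.
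3. If the signal is close to blank, halve the assay volume, provided the tissue stays covered. If you can spare them, four 2 mm punches in one well at the original volume give you the closest match to baseline.

If they've already had their recovery time and read consistently and well above blank, dose this afternoon. Take a pre-dose reading for each punch, wash out the dye, drop obvious duds and spread the rest evenly across groups. Compare each with its own starting value and with stored vehicle controls, and include a Triton-killed well to define the floor.

If the signal is still climbing or is erratic, culture overnight and dose tomorrow. I'd only give up on the batch if it keeps falling, even if calcein holds up. Next time, keep a few 2 mm punches for day 0. If you store human punches beyond two weeks, also try some without TiProtec's iron chelators, which can lower metabolic activity by then.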